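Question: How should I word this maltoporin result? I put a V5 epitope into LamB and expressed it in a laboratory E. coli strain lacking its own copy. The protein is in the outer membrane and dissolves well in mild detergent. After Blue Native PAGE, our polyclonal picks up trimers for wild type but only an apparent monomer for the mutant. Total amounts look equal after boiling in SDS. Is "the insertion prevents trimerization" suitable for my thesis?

Best answer: Not yet. Antisera can bind a mutant's monomer well and its trimer poorly, however equal the boiled samples look. Run the same extract on paired native blots with anti-LamB and anti-V5, titrating both under native conditions and including untagged LamB. If either specifically reveals trimers, some form. The tag may be buried too, so check growth on maltodextrins against the deletion strain and look for wild-type conductance steps in bilayers. Claim defective assembly or stability only if both antibodies see nothing but smaller forms and the functional results agree. Meanwhile, write "trimers were not detected."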